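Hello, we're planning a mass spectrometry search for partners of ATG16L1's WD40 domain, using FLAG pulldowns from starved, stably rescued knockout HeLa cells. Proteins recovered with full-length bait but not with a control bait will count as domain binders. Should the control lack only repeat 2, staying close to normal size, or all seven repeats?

The smaller edit leaves an unfinished structure attached, and such material can compromise distant parts of a protein. People displaying receptors on yeast see something similar when a leftover hydrophobic tail, probably by aggregating, spoils antibody recognition of the neighbouring fold. Your six spare repeats could drive off partners that bind elsewhere, and you would list them as domain binders.

Remove all seven. Deleting repeat 2 can be the harsher change, wiping out canonical LC3 lipidation and FIP200 binding even though the FIP200 site is still there. Whole-domain removal can itself weaken FIP200 and WIPI2 binding, delay induction by hours and reduce basal turnover, so treat hits as candidates. Other labs find it fairly harmless, so check your expression-matched lines first. Blot pulldowns for FIP200, WIPI2 and ATG5 before and after starvation, compare untreated turnover, and measure flux at 0, 1, 3, 6 and 12 hours before choosing a harvest time.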